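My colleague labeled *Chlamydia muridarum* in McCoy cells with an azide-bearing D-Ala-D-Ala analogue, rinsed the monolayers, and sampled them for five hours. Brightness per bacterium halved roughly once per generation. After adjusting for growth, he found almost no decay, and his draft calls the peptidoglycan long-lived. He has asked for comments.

The claim is premature. Bacteria can keep incorporating leftover probe, even against unlabeled dipeptide, so rapid replacement can look like simple dilution. He should repeat the chase with and without 125 µM MP265, first verifying that it prevents labeling in this species, and measure total signal per inclusion frequently during the first hour. He should then wash out the drug and look again after 30 and 60 minutes without probe. Fading followed by recovery would expose hidden turnover. Only persistence under a verified block would support a long-lived wall.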